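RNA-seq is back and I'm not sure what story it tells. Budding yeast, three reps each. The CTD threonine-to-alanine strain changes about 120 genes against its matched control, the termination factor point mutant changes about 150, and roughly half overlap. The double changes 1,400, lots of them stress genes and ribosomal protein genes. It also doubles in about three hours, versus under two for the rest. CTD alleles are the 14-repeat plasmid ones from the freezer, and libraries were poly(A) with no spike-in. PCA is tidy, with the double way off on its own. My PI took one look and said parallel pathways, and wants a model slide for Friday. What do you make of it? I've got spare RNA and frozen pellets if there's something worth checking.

I think much of the 1,400 is the slow-growth signature, assuming stress genes are up and ribosomal protein genes are down. The genetic interaction looks real, but it doesn't establish parallel pathways. Two partial defects in one pathway can synergize too, and the overlap between singles fits a shared function. Also, 14 repeats is about half the normal 26, so your double is really a triple mutant. The truncation may create synergy even if the matched control looks normal.

Before Friday, compare the double's fold changes with a published environmental stress response or slow-growth signature, regress that out, and see what remains. Then measure downstream to gene-body coverage in all four strains, especially at snoRNAs and genes shared by the singles.

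Use the spare RNA for random-primed RT-qPCR across three or four affected terminators, with no-RT controls, since poly(A) selection distorts readthrough measurements. Disproportionate readthrough in the double would support a direct termination interaction. Without it, indirect stress becomes likelier. Global changes need a spike-in added by cell number, so use the pellets for that only if you have counts.

Title the slide "CTD threonine and termination factor mutations interact synergistically in a 14-repeat background" and show both models. The next experiment is to rebuild with a full-length CTD, ideally at the endogenous locus, and compare all four genotypes at both lengths, including an unrelated slow grower for comparison. Base the model on the full-length set. If the synergy disappears, it depended on the truncation. If it persists, parallel pathways become more plausible.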